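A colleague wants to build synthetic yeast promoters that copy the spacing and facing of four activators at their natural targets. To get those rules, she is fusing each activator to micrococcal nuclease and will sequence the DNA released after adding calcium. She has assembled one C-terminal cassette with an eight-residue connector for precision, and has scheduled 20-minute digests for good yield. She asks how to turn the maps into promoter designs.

Fix the maps first, because the promoters will inherit their errors. Eight residues may add no precision and can eliminate cutting, probably when the tagged end sits far from DNA. An occupied site would then look empty. Rebuild the cassette with about 33 mostly hydrophilic residues, including 3×FLAG, between activator and nuclease. This default has limited support, so check each fusion at known targets. If cuts flank both sides, try tagging the opposite terminus. Take positions and facing from strong motifs at about 30 seconds, and copy no late, poor-motif site without independent confirmation.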